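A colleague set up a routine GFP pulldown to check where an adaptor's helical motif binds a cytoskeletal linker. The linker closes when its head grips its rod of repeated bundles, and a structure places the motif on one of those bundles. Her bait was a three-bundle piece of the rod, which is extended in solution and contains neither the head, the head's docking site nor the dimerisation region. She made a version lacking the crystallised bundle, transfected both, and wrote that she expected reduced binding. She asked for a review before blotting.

Her expectation is reasonable. Deleting a real binding domain can raise recovery when a protein folds back on itself and hides other sites for the same motif. The deletion may then expose more binding than it removes. Her bait, however, is an extended fragment with neither side of the closing contact, and it lacks the region that would pair it with endogenous linker. It has no masked sites to release, so the ordinary comparison applies.

She should proceed as follows.

1. Run the intact fragment, the deletion and GFP alone side by side, with equal amounts of lysate and identical washes.

2. Blot the inputs to confirm that adaptor levels are similar and that both baits are soluble and of the expected size.

3. Measure adaptor and bait in each eluate within the linear range of detection. Divide the adaptor signal by captured bait, so that poor expression cannot pass for poor binding.

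4. Repeat for at least three independent experiments. Check that the intact fragment stands clearly above GFP alone before quoting a fold change.

5. Test an adaptor whose most buried hydrophobic motif residues are replaced with alanine. This shows whether the recovery depends on the motif.

Below saturation, recovery roughly follows the sum of each site's accessible fraction divided by its dissociation constant. Here the deletion removes one term and leaves the others as they were. A fall to background would support that bundle as the only detectable site in the fragment. A partial fall, or little change, would suggest that another bundle also binds, which she could test by using each separately as bait. Her conclusion will cover these three bundles, and she can go ahead with the blot as planned.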